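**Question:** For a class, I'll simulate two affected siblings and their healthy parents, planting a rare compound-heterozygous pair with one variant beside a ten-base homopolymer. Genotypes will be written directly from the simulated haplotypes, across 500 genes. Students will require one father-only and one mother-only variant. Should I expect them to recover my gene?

**Best answer:** An automatic pass-or-fail step can lose real cases that lack the expected form. In bacterial RNA sequencing, for instance, demanding full-length alignment discards short inserts whose reads continue into adapter.

For your filter to do likewise, a parent's allele must be missing from the genotype file. With real reads that can happen, especially beside repeats, and the causal gene drops out. That's why real analyses start from the siblings' shared variants and inspect parental reads before rejecting any.

Your genotypes, however, are copied from the haplotypes. With no reads and no caller, the homopolymer can't hide anything. Use the filter as written, and expect your gene to appear, along with any background genes that happen to fit.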